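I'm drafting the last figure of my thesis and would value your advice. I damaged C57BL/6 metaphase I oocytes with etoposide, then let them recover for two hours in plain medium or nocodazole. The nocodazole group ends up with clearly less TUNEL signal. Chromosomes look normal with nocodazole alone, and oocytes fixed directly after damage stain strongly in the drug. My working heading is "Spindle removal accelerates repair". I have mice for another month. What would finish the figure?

What stands out is that neither control was both damaged and left to recover without a spindle. That combination makes bivalents lose their cruciform shape and their normal cohesin and condensin patterns. TUNEL can then drop below the level in repairing oocytes while the DNA remains damaged. Both your controls would look just as they do if this were happening, so treat the drop as probable under-detection and withdraw the heading for now.

Start with the images you already have. Count the fraction of cruciform bivalents in each group, ideally blind and with the TUNEL channel hidden. If the recovery groups differ, their intensities are not a fair comparison.

Spend the remaining mice on undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. Divide every group between spreads and comets. On spreads, repeat TUNEL and shape scoring, and add the fraction with normal SMC3 and SMC4 axes.

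Give the comets priority, because lysed samples do not depend on an enzyme getting into chromosomes. Restricted access is the suspected fault in TUNEL here, although the evidence is indirect. Alkaline comets also register single-strand lesions, so include neutral ones if your thesis specifies double-strand breaks.

For every replicate of each assay, plot (recovered − undamaged)/(freshly damaged − undamaged). Your heading survives only if this remaining fraction is also lower with nocodazole by comet. I would expect persistent tails, which together with faint, disorganised bivalents would indicate hidden damage.

Finish with the chromosome-to-pole ratio of phosphorylated MDC1. Nocodazole impairs its rise after damage, and failure to recruit a repair-promoting factor fits poorly with accelerated repair. If oocytes allow, add taxol, which stabilises microtubules and reduces disruption during recovery.

Should time run out, report the decrease as probably reflecting reduced labelling of altered chromosomes, without claiming either faster or slower repair.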